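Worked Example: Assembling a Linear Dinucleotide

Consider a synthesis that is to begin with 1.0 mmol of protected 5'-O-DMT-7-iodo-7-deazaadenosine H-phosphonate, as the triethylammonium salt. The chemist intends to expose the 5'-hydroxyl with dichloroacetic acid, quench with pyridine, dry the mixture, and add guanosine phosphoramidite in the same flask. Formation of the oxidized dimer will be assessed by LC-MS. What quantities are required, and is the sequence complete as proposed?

The sequence is complete. This nucleoside gives trouble when it enters the coupling as an isolated, already detritylated triethylammonium salt, for example after purification in triethylammonium bicarbonate. In that form it has low solubility in acetonitrile and couples poorly despite added activators, so it must first be given dichloroacetic acid and pyridine.

Here the starting material bears its DMT group, and nothing is purified between deprotection and coupling. The ordinary deprotection and quench therefore provide all the conditioning required. A second round of acid would serve no purpose, and the standard one-flask procedure applies.

1. Remove the DMT group. Dissolve the 1.0 mmol of starting material in 12 mL of dichloromethane. Add 0.18 mL of water, followed by about 9 mmol of dichloroacetic acid as a 6% solution in dichloromethane. Stir for 10 minutes. The orange color comes from the released trityl cation.

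2. Quench and dry. Add about 18 mmol of pyridine, roughly 1.45 mL, and concentrate under reduced pressure. Add anhydrous acetonitrile and evaporate it, three times in all, because any remaining water would consume phosphoramidite.

3. Prepare the solution. Leave the residue in its flask, with no extraction or chromatography, and add about 2.5 mL of anhydrous acetonitrile. See that it dissolves, giving a concentration near 0.4 M.

4. Form the linkage. Transfer in 1.3 mmol of guanosine phosphoramidite in anhydrous acetonitrile, making the volume up to about 10 mL. Stir at room temperature for 10 minutes. The mixture requires no separate activator.

5. Oxidize the new phosphite. Add 3 mmol of tert-butyl hydroperoxide and allow 30 minutes. Take an aliquot for LC-MS, and proceed with the rest of the synthesis as originally planned.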